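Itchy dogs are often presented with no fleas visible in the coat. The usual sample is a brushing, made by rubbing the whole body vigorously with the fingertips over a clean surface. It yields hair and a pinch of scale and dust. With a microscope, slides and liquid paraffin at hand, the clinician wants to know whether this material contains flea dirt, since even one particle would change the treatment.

Remove the hair and halve the debris while it is dry, so that it can be tested in two ways.

Scatter one half on white blotting paper, add three drops of water and leave it to dry for ten minutes. Tap the back to shed the debris, then look for reddish halos. During the wait, mount the other half in paraffin and scan the entire coverslip at ×40 total magnification for dark red, round or comma-shaped particles. One halo or one characteristic particle makes the sample positive. Report "not detected" only when both halves are negative.

Magnification seems the surer way to find a trace, yet in dogs the slide may miss nearly half of the positives that the two tests find together, mainly the lightly contaminated ones. The likely reason is that a fragment in oil hides among debris, whereas its blood spreads visibly on wet paper.

That estimate rests on limited evidence, so log both results to check it locally. Bloody crusts also stain paper. Exclude them, and inspect the skin whenever paper alone is positive.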